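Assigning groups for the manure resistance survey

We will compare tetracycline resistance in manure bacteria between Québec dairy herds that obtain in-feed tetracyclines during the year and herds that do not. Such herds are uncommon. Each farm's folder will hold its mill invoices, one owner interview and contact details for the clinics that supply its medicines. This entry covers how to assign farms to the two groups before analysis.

Most people would first label a herd a control when neither its invoices nor its interview shows tetracycline. That can put buyers among the controls and distort the resistance comparison. Premixes sold by veterinarians bypass mills, and interviews can miss the same herds for reasons not yet known.

1. Obtain premix sales and all valid prescriptions, including handwritten ones, from each farm's clinics. These reveal buyers absent from the folders.
2. Trace each prescription to a mill delivery, a clinic sale or no purchase, because some are never filled. List unfilled ones separately.
3. Trace deliveries back as well, since a few lack a valid prescription and still count.
4. Compare sources herd by herd with ionophores excluded, because pooling conceals the gap.
5. Describe the groups by what they obtained, since a sale does not establish feeding.

Move every herd with a tetracycline purchase for feed, or reported in-feed use, out of the controls. Without clinic records, report the number of buyers as a minimum and the controls as unconfirmed.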